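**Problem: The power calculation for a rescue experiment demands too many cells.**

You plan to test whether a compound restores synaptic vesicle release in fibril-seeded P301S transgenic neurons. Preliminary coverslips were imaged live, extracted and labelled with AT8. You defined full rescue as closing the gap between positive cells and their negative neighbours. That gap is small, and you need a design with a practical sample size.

**Likely cause:** The gap may be underestimated. Extraction can remove early tau staining from neighbours that are themselves impaired. If a fraction f is equally impaired, the gap shrinks by the factor (1 − f), and the required sample grows by roughly 1/(1 − f)². With half affected, you need about four times as many cells.

**Remedy:** Establish the rescue target first.

1. Measure release in seeded and unseeded cultures of both P301S and wild-type neurons. If negative neighbours fall below unseeded P301S cells, through hidden pathology or network effects, they cannot define full recovery.
2. Test whether AT8 distinguishes seeded from unseeded P301S cultures after detergent-free fixation.
3. If it does, score unextracted cells blind as inclusion-bearing, early-pathology or apparently unaffected, using unseeded thresholds. If staining is high in both, score inclusions alone with MC1, pFTAA or extraction.
4. Recalculate power against verified neighbours or unseeded cultures. The latter cannot establish cell autonomy.

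Labs disagree on whether seeding alters function, so confirm that your cultures have a deficit to rescue.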